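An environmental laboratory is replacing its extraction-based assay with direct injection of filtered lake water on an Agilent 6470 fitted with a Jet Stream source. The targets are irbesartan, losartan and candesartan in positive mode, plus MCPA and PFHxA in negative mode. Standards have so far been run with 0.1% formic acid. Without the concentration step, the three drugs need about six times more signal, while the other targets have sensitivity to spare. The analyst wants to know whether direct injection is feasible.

Question 1. Which change could close the gap?

The analyst should substitute 1 mM ammonium fluoride for formic acid. With Jet Stream ionization, most sartans can gain about tenfold as [M+H]+. Anyone assuming that acid is best for protonation, or that fluoride offers only two- or threefold, would abandon direct injection too soon.

Question 2. Will MCPA and PFHxA benefit equally?

They will not, despite fluoride's reputation in negative mode. Expect differences of merely 20–40% for these classes. The sartans should therefore govern the choice, and all five can share a run.

Question 3. How should feasibility be verified?

The estimate derives from one laboratory, so it must be remeasured on this model. Inject 2 µL replicates at 5–10 ng/mL with both additives, staying within the linear range, flushing between eluents and keeping windows wide. Divide each mean fluoride area by its formic acid counterpart. Finally, confirm that the weaker transition achieves a signal-to-noise ratio of 10 in lake water spiked at the required limit.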